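Glance at a healthy plate of liver cancer cells and you might pass an antisense drug that damages mouse liver. Its toxicity probably involves mitochondria, and glucose lets these cells get their energy another way. Substitute galactose, so that mitochondria become essential, and cells die. A test can overlook harm to machinery that it leaves idle.

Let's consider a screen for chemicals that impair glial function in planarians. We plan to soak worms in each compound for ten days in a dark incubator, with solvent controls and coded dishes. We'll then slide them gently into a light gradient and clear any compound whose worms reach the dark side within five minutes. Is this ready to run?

Ask whether passing actually requires the thing we're screening for. Where demand is low, even badly reduced capacity can be enough. Our glia stand where the mitochondria stood, and rest offers the escape that glucose did, possibly because quiet neurons leave little to clean up. We could clear a compound that wiped out the glia.

Worms depleted of glia by RNAi still reach darkness in two or three minutes when rested. It takes sustained stimulation to bring out marked delay or failure. So add a second assay, immediately after 20 minutes at 50 to 100 rpm under a direct lamp. Check that solvent controls tolerate this, and include glia-depleted worms as a reference, since chemicals may have smaller effects. Flag compounds whose worms decline more than controls, and examine their glia.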